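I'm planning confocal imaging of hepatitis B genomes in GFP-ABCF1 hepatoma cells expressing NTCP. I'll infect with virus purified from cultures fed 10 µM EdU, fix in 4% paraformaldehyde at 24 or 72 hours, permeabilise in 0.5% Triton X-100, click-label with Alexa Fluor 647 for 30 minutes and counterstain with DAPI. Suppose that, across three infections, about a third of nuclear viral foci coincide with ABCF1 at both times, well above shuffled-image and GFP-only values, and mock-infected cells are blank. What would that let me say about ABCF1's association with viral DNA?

Let's start with what carries the label. EdU enters viral DNA in the producer cells, so we are following incoming genomes. The label can persist when relaxed circular DNA is repaired into cccDNA, so a nuclear spot could be either form, while newly made genomes will be essentially invisible.

Could the spots be something else? Producer cells also label their own DNA, and a blank mock infection doesn't test for carryover unless it received a matched preparation. To explain our result, though, that DNA would have to survive purification, reach the nucleus and supply a sizeable share of the foci. Internalised debris mostly stays in endosomes, and free EdU would give widespread replication patterns in S-phase cells. With purified virus and sparse spots inside the nucleus in z-stacks, incoming genomes are the likelier source. Blocking entry with Myrcludex B would confirm that.

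Next, could the overlap be accidental? An abundant tagged protein will cover some spots by chance, but we are well above both shuffled images and GFP alone. Copper in the click reaction can dim GFP, but that would tend to hide weak ABCF1 foci, and GFP and Alexa Fluor 647 are too far apart spectrally for appreciable bleed-through.

Finally, how close is coincident? Confocal resolution is roughly 250 nm laterally and worse axially, far larger than a protein or a compact 3.2 kb minichromosome. Direct binding and residence in the same small compartment would look alike.

So we can say that GFP-ABCF1 reproducibly colocalises, above chance, with about a third of detectable nuclear foci of incoming HBV DNA at both 24 and 72 hours. That supports spatial association with a subset of genomes. It doesn't establish direct binding, cccDNA specificity or that the same genomes stay associated throughout, and extending it to native ABCF1 would take endogenous staining or ChIP.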